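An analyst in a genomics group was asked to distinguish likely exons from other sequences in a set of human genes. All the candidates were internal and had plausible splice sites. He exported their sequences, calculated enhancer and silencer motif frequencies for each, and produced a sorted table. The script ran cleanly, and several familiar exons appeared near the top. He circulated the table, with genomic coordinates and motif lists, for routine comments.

The main thing missing from this table is the intronic sequence around each entry. Real exons usually show a local rise in enhancers and a dip in silencers, whereas pseudo-exons mostly match their neighborhood. Frequencies taken only inside candidates overvalue those in broadly favorable regions and undervalue those that are distinctive locally. Correcting this should help substantially for silencers and modestly for enhancers.

Return to the coordinates and retrieve each candidate in its transcribed orientation, discarding the first and last 3 nucleotides. Retrieve a 100-nucleotide flank from each intron as well, leaving gaps of 20 before the candidate and 6 after it so that splice signals do not bias the baseline. Label candidates shorter than 46 nucleotides, or with introns shorter than 126, as beyond the tested range. Set aside any with variable boundaries.

Use hexamer lists merged from several sources, since SR-protein matrices discriminate poorly. For each list, search each segment on its own and record every position as covered or uncovered. The covered fraction is De in the candidate and Di in the two flanks together. Report the exonic relative abundance, (De − Di) / max(De, Di), entering zero where both fractions are zero. It ranges from −1 to 1.

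Check the script on controls. Established exons should average about +0.25 for enhancers and −0.4 for silencers, and repeat-free pseudo-exons with good splice sites about zero. Select thresholds by cross-validation, trying enhancer scores above +0.14 and silencer scores below −0.22 first. Judge antisense Alu candidates against Alu pseudo-exons, whose silencer scores look exon-like even without splicing.

To restore a single ordering, try logistic regression on the two contrasts plus splice-site strength. Its benefit is not established, so compare it with the present ranking on held-out examples. Bear in mind that motifs partly derived from exons can flatter performance, and that weak contrast does not exclude a young or seldom-used exon.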